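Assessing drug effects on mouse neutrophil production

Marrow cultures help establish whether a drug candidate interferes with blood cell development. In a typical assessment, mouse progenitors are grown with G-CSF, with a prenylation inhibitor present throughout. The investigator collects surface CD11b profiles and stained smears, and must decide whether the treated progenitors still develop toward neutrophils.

Measure granulocytic mRNAs before declaring arrest. Prenylation inhibition can suppress both surface CD11b and nuclear segmentation while differentiation continues. Compare transcripts such as Itgam and Itgb2 by RT-qPCR, using a stable reference, with and without inducer and drug. Preserved induction indicates an active program, whereas failed induction in viable cells supports arrest. Confirm by removing the inhibitor after 24 hours, retaining G-CSF, and later testing surface markers and respiratory burst, regardless of nuclear shape. The evidence comes only from L-778,123 in HL60 cells, so validate the panel and timing in marrow controls.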